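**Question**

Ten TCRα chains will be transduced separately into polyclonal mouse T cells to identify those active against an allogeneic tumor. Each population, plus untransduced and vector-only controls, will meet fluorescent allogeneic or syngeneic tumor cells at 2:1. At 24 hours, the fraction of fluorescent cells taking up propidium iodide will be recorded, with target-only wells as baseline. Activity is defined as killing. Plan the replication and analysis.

**Model answer**

Spontaneous target death is no obstacle, because the target-only wells measure it.

Using tumor as the sole stimulus recalls screens that lose real positives by demanding an additional response, a bias that replication cannot cure. When that response is proliferation, about half of killer chains can be missed, probably owing to weak costimulation. But that loss requires division to stand between activity and signal. This assay counts dead targets, so a killer registers whether it divides or not.

Ordinary replication is therefore enough. Twelve populations, two targets and triplicates make 72 wells, plus six target-only wells. Repeat with independent transductions, and compare groups by ANOVA with Tukey's correction. Keep chains that kill the allogeneic tumor significantly more than both controls do while sparing the syngeneic one.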